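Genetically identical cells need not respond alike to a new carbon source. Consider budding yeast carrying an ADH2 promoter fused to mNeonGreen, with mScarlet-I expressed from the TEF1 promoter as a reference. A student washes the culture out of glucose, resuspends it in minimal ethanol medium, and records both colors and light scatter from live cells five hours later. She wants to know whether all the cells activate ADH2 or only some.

These signals arise from both protein abundance and intracellular pH. Glucose removal strongly acidifies some cells, dimming mNeonGreen but largely sparing mScarlet-I, despite their similar listed pKa values. Uniform promoter activity can thus produce two green/red peaks.

Instead, drive mScarlet-I from the ADH2 promoter, confirm induction, and divide red height by forward-scatter height in unbudded singlets. Check that identically shifted constitutive red tracks scatter and gives one normalized peak. If constitutive green splits, a similar split in the original reporter cannot establish that only some cells respond.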